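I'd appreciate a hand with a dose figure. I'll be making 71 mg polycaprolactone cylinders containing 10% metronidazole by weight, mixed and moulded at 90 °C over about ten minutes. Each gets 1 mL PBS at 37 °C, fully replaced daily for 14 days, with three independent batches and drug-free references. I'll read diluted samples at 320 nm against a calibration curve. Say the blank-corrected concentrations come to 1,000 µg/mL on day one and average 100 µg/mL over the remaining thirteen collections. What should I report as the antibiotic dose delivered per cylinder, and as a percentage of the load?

I'll follow a metronidazole molecule through, since absorbance counts as dose only if the drug arrives intact. First it spends ten minutes at 90 °C in molten polycaprolactone. Could that inactivate it? It is about 70 °C below its melting point, mostly still crystalline, and surrounded by a fairly dry, unreactive polyester. It is also a small, robust molecule with no folded structure to lose. To matter, a sizeable fraction would have to become an inactive product that still absorbs at 320 nm. I expect negligible decomposition, and destroying the nitroimidazole group would largely remove that absorbance anyway.

Next it waits in the solid until water reaches it, then spends at most a day in PBS at 37 °C, where it is stable if kept out of strong light. Could that single millilitre fill up and hold back release? Its solubility is roughly 10 mg/mL, so even the first day's 1 mg/mL is only about a tenth of saturation. That should have little effect.

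Because the buffer is fully replaced, I can simply add the collections, taking your concentrations as already corrected for dilution. Day one gives 1,000 µg, and the other thirteen give 1,300 µg together. The load is 10% of 71 mg, or 7.1 mg.

I would report 2.3 mg of metronidazole released per cylinder over 14 days in PBS, about 32% of the nominal load, with 1.0 mg (14%) released on day one. The other 4.8 mg is presumably still in the cylinder.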